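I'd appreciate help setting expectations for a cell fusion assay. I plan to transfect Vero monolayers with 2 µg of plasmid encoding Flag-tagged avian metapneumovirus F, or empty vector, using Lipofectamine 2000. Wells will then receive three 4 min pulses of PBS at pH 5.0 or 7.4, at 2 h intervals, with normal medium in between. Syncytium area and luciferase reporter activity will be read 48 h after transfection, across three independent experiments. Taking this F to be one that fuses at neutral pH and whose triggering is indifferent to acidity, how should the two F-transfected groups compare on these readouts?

If acidity does not affect triggering, the pulses could separate your groups only by changing something else, such as the amount of F at the surface or the condition of the cells.

Surface abundance is worth considering because fusion depends on F density, and acidifying cells can slow membrane traffic. However, your exposure totals just 12 minutes, with two hours in normal medium between pulses, in a 48-hour experiment. Cytoplasmic pH and trafficking should recover within minutes, while F continues to be made and delivered. To shift a cumulative fusion readout, the acid would have to cause a substantial change in surface F lasting hours. That is unlikely from such mild, brief treatment, especially for a protein that is not being triggered and spent by it. Surface staining would become useful if you saw an unexpected difference.

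The other possibility is that acid injures the monolayer or suppresses luciferase production. Vero cells generally tolerate a few minutes at pH 5.0, and the reporter is assayed in its own buffer after the cells have returned to medium. Your pH 7.4 group also receives the same PBS exposure and handling, so any loss of fragile syncytia during washing should be similar. The empty-vector wells will show whether acid alters the background or visibly harms the cells.

You should therefore expect the two F-transfected groups to give about the same syncytium area and luciferase activity, with a pH 5.0 to pH 7.4 ratio near one, and both clearly above their empty-vector controls. Fusion will proceed in ordinary medium as F accumulates, and the acid pulses should neither add to it nor appreciably reduce it.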